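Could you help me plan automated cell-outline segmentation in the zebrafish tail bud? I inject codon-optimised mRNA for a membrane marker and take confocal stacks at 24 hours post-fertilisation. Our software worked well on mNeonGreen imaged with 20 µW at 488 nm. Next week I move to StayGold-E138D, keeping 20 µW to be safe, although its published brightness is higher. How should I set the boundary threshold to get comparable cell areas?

Membrane signal comes from whatever protein the embryo folds, matures and retains, which published purified-protein brightness omits. Expect E138D to give about half of mNeonGreen's signal here, so your cautious setting could leave broken outlines. Fix the power before the threshold by starting at 40 µW, which its slow bleaching allows. To confirm, co-inject each marker with equally tagged mScarlet3 mRNA and measure background-subtracted green/red ratios at identical settings. Divide E138D's mean ratio by mNeonGreen's to get B, and use 20 µW divided by B. Once raw signal matches, try your existing threshold.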